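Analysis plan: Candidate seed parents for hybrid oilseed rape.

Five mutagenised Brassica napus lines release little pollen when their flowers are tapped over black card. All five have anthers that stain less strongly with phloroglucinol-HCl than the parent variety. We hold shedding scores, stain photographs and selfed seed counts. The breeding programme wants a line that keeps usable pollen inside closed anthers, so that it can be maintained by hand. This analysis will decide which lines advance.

**Basis for selection.** Lines will advance on observed anther opening and contents. Stain intensity will not enter the ranking. Phloroglucinol responds chiefly to coniferaldehyde residues, and nearly colourless anthers may be lignified, open on schedule and contain aborted pollen. Choosing the palest line could therefore leave us with nothing to recover by hand. How often this happens is unknown, so every line will be compared with the parent, using at least three plants each.

**Primary outcomes.** We will cut toluidine blue sections from late buds through fresh flowers, covering the equivalents of Arabidopsis anther stages 11 to 13. At each stage we will record septum opening, stomium opening and grain number, so that late pollen loss is caught. Intact anthers will receive Alexander stain. For each plant, the aborted fraction will be green, collapsed grains divided by all grains counted.

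**Pollen function.** Recovered grains will be scored for three nuclei with DAPI and for germination in vitro.

**Wall assessment.** Cleared endothecium will be imaged at constant confocal settings, with excitation at 405 nm and emission collected at 420–530 nm. Weak staining with preserved fluorescence will be read as suggesting altered composition, pending chemical analysis. Loss of both will support reduced deposition.

**Crosses.** Each line will receive parental pollen, and failure to set seed will exclude it for a female defect. Where the mutation can be genotyped, heterozygotes will be crossed reciprocally with the parent. Heterozygous progeny significantly below 50% will indicate a gametophytic effect.

**Decision rules.** Closed or late-opening anthers holding pollen will count as a dehiscence defect, and lines that stay closed around functional grains will advance. Normal opening with collapsed grains will count as pollen abortion, with staining listed separately. Lines lacking the primary outcomes will be labelled "cause undetermined." They will not be called probably indehiscent, even if complementation later restores both colour and fertility.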